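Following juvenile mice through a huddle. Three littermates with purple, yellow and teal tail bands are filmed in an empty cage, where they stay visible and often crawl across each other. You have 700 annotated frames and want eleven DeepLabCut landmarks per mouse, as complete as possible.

Expect multi-animal mode to drop points in huddles, with little relief from further annotation. Build a single-animal project instead (`multianimal=False`), which always predicts every listed part. Define 33 parts, one per mouse and landmark, such as `purple_nose` and `teal_nose`. Reassign your labels by band color and train with plenty of huddles. Gains vary and the evidence is limited, so compare both modes on held-out huddles. Keep the one that places more of all the hand-labeled points correctly, on the right mouse.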